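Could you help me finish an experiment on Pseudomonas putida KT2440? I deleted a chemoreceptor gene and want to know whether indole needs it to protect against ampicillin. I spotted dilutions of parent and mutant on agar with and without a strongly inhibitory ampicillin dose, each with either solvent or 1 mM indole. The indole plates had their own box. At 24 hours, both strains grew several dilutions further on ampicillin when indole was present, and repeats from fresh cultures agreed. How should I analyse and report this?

You can answer this with the plates you have.

1. Convert the countable spots to viable counts, treating empty spots as detection limits.
2. For each strain, divide the count on ampicillin by the matching antibiotic-free count. Do this separately for indole and solvent.
3. Calculate protection as log10 of the surviving fraction with indole minus log10 of the fraction with solvent. Show the variation between cultures.
4. Report that the gene is not required for indole to protect against ampicillin under these conditions.

A single indole concentration becomes a problem when a mutant appears unprotected. Mutations can move the effective dose up or down, so that result calls for titrating both indole and antibiotic in each strain before claiming a requirement. Your mutant, however, repeatedly grows further down the dilution series with 1 mM indole. Protection therefore occurs without the gene, and no result at another concentration could undo that observation. The gene might still influence the response, but your question needs no indole series. Go ahead and write it up.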